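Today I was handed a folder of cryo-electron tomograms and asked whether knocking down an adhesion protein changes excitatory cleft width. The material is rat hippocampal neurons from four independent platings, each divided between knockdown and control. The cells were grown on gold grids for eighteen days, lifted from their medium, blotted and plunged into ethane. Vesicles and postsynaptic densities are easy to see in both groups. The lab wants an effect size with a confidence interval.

Could preparation have shifted these gaps? That worry arises with homogenized tissue, where a terminal may retain just an open scrap of postsynaptic membrane and its cleft can be some 30% too wide while the density looks fine. With such material I would measure terminals with sealed partners separately as a control.

These neurons, though, were frozen whole on the grids where they grew. Nothing sheared the terminals from their partners, so there is no mixture of isolated classes to sort. The ordinary comparison is right.

I will hide the group labels, identify excitatory synapses by the same criteria throughout, and measure perpendicular to the membranes at several places along each cleft. I will use facing surfaces as landmarks and say so in the report. Each synapse contributes one mean. Then I will average by condition within each plating, calculate the four knockdown-minus-control differences, and report their mean with a paired t confidence interval. I can read that as the effect on cleft width in intact cultured synapses.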